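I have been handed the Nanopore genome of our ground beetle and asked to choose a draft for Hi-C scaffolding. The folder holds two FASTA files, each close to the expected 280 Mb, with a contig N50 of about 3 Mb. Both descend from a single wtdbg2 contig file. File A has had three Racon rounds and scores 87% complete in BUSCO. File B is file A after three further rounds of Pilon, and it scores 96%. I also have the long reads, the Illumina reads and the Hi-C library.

Before I set the lower scorer aside, I should ask whether it could contain anything that B lacks. That can happen when wtdbg2 has been run twice, once with ordinary k-mers and once with homopolymer-compressed ones. The two seed types probably find different read overlaps, so the drafts can hold different genes and break in different places. With such a pair I would compare BUSCO identifiers and consider quickmerge, since a merge can beat both inputs.

Here, though, the reads were assembled only once. A and B share the same overlaps, the same layout and the same contig breaks. Pilon made local corrections, so A has no alternative joins to offer. The gap in scores has an ordinary explanation: small insertions and deletions disrupt reading frames, and correcting them lets BUSCO recognize genes that were there all along. I will take B and carry on as usual.

1. I will confirm from the logs that both scores used the same BUSCO version, lineage and options.

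2. I will map the long reads to B and plot the coverage histogram, looking for a peak at half the main depth that would suggest separately assembled haplotypes.

3. I will purge haplotigs with cutoffs read from that histogram, because values from another project would reflect its sequencing depth.

4. I will rerun BUSCO. Duplication should fall or stay low while completeness holds. If genes disappear, I will revisit the cutoffs.

5. I will compare the Illumina k-mers with the purged assembly to look for missing or duplicated content beyond the BUSCO genes, and check that the total length is still plausible.

6. I will scaffold with Hi-C, inspect the contact map and break any misjoins.

File A can go into the archive as a polishing intermediate.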